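When two mechanisms deliver one result, blocking either can seem to do nothing.

Bacteria lacking their transferrin receptor can still grow on that iron-carrying protein when little chelator is present. Another transporter probably collects iron that transferrin releases, so the receptor appears dispensable.

Likewise, two proteases clip annexin A2 on cultured endothelial cells into nearly equal-sized pieces. Inhibit one, and a similar band remains on the blot.

Exercise.

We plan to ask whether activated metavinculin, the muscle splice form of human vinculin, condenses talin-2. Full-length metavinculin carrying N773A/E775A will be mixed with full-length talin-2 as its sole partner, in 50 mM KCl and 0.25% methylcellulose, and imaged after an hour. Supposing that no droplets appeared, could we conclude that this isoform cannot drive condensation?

Solution. A single interaction is disabled and only the outcome is recorded, so any backup would conceal its importance. In ordinary vinculin, a second head–tail contact maintains closure, as the spare transporter maintains growth and the other protease maintains clipping. Metavinculin may well share it, so we might call the isoform incapable when it was merely still closed.

Ordinary full-length vinculin needs both contacts broken to condense talin-2, through N773A/E775A plus K944Q/R945Q/K1061Q. Neither the double mutant nor the talin-binding D1 fragment suffices. Map the three tail positions onto metavinculin, whose insert shifts the numbering. Test head and tail substitutions separately and together at 1–6 µM, alongside fivefold-mutant vinculin. Droplets with the combination alone would show that either contact can keep this isoform inactive.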